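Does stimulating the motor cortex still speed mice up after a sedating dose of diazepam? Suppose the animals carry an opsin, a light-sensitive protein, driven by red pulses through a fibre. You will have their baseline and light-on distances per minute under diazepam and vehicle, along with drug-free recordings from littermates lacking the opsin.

Define change as light-on minus baseline distance per minute. Assuming contributions add, drugged opsin mice change by S + N, their opsin-specific and nonspecific responses. Subtracting undrugged controls' change, U, leaves S + N − U, which equals S only if N equals U.

That equality fails in opsin-free mice receiving pulsed green light in the ventral hippocampus: open-field locomotion rises under 1 mg/kg raclopride, a dopamine blocker, but not undrugged. Should diazepam act similarly here, you would overestimate S.

Therefore measure N. Give both groups diazepam and vehicle, counterbalanced, with identical light. Claim persistence only when the drugged opsin-minus-control difference has a confidence interval above zero.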